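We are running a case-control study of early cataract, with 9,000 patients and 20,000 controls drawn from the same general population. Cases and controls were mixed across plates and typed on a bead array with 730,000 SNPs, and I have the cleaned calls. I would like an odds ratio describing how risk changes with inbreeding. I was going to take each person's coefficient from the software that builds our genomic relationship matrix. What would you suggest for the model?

Long homozygous stretches in array data are identical by descent, so rare recessives inside them, the likely culprits, are homozygous too. Your coefficient, F_UNI, adds random homozygosity at common SNPs, cutting the log odds ratio to roughly var(F_ROH)/var(F_UNI) of the run-based value. General populations are hit hardest.

Use F_ROH instead, dividing each person's total autosomal length in runs above 1.5 Mb by 3,000 Mb. Enter it in a logistic regression with age, sex and ten principal components. Reports conflict on this advantage, so add F_UNI afterwards and check that F_ROH holds the association.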